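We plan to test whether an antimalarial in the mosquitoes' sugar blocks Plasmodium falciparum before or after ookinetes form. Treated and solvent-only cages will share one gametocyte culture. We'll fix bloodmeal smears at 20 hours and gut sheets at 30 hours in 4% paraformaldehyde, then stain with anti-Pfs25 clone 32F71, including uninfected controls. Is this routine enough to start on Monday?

Best answer: People will worry about differences in infectivity between feeds, but your shared culture covers that.

I'd look harder at the fact that both readouts use one recognition site, after the same chemical treatment. Anything that obstructs or reshapes a site removes signal while leaving the target in place. In electron microscopy, certain antibody fragments seem unable to bind intact HIV envelope assemblies, probably because adjacent subunits cover the spot, yet they can bind a more open version.

For you, the likely obstacle is the fixative. Both cages could look parasite-free, and you would learn nothing about the drug. Clone 32F71 apparently fails to recognise ookinetes after paraformaldehyde, probably because it needs a shape that fixation alters. An uninfected control tests only for false positives.

Change the preparations before starting. Air-dry the bloodmeal homogenate on coated slides and fix it in ice-cold acetone for two minutes, which preserves binding. Replace the sheets with intact, unfixed guts at 56–62 hours, stained without detergent and imaged promptly within containment. Those give you ookinete and early oocyst counts. If you must also locate the invaders, use Giemsa-stained serial sections, or first validate another stain on known infected material.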